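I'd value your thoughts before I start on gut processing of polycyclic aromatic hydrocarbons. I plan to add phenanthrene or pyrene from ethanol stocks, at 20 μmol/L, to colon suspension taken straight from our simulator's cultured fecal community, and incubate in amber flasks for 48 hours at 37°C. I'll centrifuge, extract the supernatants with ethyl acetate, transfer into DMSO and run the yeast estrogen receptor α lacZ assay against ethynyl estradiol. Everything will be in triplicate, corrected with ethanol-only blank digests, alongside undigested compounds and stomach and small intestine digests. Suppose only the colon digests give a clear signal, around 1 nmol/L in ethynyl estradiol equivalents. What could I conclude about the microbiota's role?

I'll follow the PAH from the ethanol stock onward. At 20 μmol/L, both compounds exceed their water solubility, so much will sit on biomass, particles and glass. Centrifugation discards that share along with any bound products, and ethyl acetate leaves very polar products behind. Hydroxylated PAHs should extract well and survive transfer into DMSO. These losses mostly shrink the signal, so they limit quantification without creating a colon-specific positive.

Could nonliving colon material generate the signal with the PAH, in a way your ethanol blanks would miss? It might carry more parent compound into the extract, but the parents lack the phenolic group that favours receptor binding, and your undigested compounds test them directly. It might instead convert them chemically. Hydroxylated PAHs are far weaker estrogens than ethynyl estradiol, so 1 nmol/L equivalents would probably require substantial conversion, roughly micromolar product, well beyond trace oxidation. These stable rings are very unlikely to react that much abiotically in a reducing suspension at 37°C, and amber glass limits photooxidation. The negative stomach and small intestine digests also argue against activation by bile, digestive enzymes or workup.

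At the yeast, estrogens already in the suspension would contribute too, but they appear in the matched blanks and are subtracted. The PAH would have to amplify that background markedly to explain a clear signal, and I see little reason to expect that.

I would conclude that the cultured colon microbiota most likely converts these PAHs into products that activate estrogen receptor α, whereas upper gut digestion does not detectably do so. Your number describes the activity recovered from the supernatant, and does not establish product identity, conversion yield or effects in people. A heat-inactivated suspension with PAH would strengthen the attribution, and LC-MS could identify the products, but your design already supports microbial bioactivation as the likeliest reading.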